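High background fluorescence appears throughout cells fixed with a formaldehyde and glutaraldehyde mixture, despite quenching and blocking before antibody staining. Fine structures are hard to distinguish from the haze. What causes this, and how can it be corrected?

The likeliest cause is glutaraldehyde autofluorescence. Glycine and ammonium chloride cap free aldehydes but do little to fluorescent products already formed.

After fixation, treat with 1 mg/mL sodium borohydride in PBS, three times for five minutes, then wash well and block. Dissolve it immediately before use and leave vessels open, as it releases hydrogen. Also lower the glutaraldehyde to 0.05 to 0.1%, use fresh EM grade stock and choose far-red dyes, where the background is weaker.

To confirm, image fixed cells without antibodies. If they glow, it is autofluorescence. If they are dark, run a secondary-only control: haze there implicates the secondary, while a clean result points to the primary. Dilute the culprit and wash longer.

If autofluorescence persists, use 4% formaldehyde alone, provided your structures survive it.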